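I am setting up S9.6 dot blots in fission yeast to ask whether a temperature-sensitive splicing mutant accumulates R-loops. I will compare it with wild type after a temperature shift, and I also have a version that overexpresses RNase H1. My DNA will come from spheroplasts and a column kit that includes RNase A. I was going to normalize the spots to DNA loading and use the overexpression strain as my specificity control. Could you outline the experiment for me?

Keep the overexpression strain, but establish specificity by digesting the extracted DNA. S9.6 recognizes double-stranded RNA too, and normalizing to DNA does not correct for it.

Such RNA is known to disturb S9.6 mapping in yeast. The blot experience comes from E. coli K12 prepared with half-strength RNase A, where the background is especially strong in a topoisomerase mutant unless it overproduces RNase HI. Rescue there can reflect a loss of RNA signal. Whether your strains behave similarly is unknown, and a full RNase A dose is no guarantee.

First, find out what your preparations need.

1. Divide DNA from each strain and growth condition among a mock digest, RNase H alone, and RNase H with RNase III. Handle them identically.
2. Include a known hybrid and a double-stranded RNA. RNase H must destroy the first and leave the second.
3. If RNase H alone blanks every sample, use it as your control for these strains and this extraction. If RNase III lowers the signal further, you have RNA contamination, although this test cannot tell you where it came from.

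Unless all samples clear with RNase H alone, treat the entire set as follows. These are recommended conditions that have not been tested against competing recipes.

1. Measure out two 300 ng aliquots of each DNA into RNase III buffer.
2. Pipette 2 U of RNase III into both, and 0.8 μg of RNase HI into just one.
3. Leave them for 3 hours at 37°C.
4. Clean up by phenol/chloroform extraction and ethanol precipitation.
5. Spot equal quantities on the same membrane and probe with S9.6.

Take the RNase III-only intensity minus the double-digest intensity as each sample's hybrid signal, discarding whatever resists both enzymes. Conclude that the splicing mutant accumulates hybrids if this value is reproducibly higher than in wild type.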